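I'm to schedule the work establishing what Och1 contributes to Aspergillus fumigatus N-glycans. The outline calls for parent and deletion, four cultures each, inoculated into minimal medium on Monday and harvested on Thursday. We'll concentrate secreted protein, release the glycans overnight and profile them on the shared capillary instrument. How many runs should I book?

Eight plus standards, on paper. But all eight sample the same bare environment, while the question concerns the gene's role in general. Something needed only in particular circumstances looks expendable whenever they're absent, however often I repeat the measurement. I remember a DNA repair mutant that fails in cells yet performs normally in a purified reaction. Slightly more salt exposes it, possibly by straining weakened protein contacts.

For us the concealing condition is the medium. Wild-type A. fumigatus has no detectable Och1-dependent glycans in minimal medium, though it makes them in Sabouraud broth, probably because the gene is expressed differently. I'd be booking eight runs to conclude, falsely, that Och1 does nothing.

Both media must therefore start on Monday, at 37 °C, with all the Sabouraud from one batch. I'll also request a complemented strain with the constitutive gpdA promoter. Extra peaks from it in minimal medium would tell me that the enzyme is competent even where the parent leaves it unused. Uninoculated media will go through the whole preparation, so that I can recognise foreign glycans.

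Three strains in two media, with four cultures each, makes 24. I'll book 26 runs to include both blanks, plus the Man5 to Man9 standards.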